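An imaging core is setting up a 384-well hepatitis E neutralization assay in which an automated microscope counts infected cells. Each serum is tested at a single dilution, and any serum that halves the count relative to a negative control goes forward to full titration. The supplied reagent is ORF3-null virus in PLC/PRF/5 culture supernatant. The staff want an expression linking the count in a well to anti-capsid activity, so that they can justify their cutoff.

Most people would first use the stock as supplied and write R = 1 − p, where R is the relative count and p is the probability that the serum neutralizes an exposed capsid. That assumes every capsid is exposed.

Suppose instead that a fraction e of the infectious particles is wrapped in membrane. These escape the antibodies, while the others survive with probability 1 − p. Adding the two contributions gives

R = e + (1 − e)(1 − p) = 1 − (1 − e)p.

Once e exceeds one half, even a perfect serum misses the cutoff. PLC/PRF/5 cells envelop the virus despite the loss of ORF3, so expect e to be near one, whatever instrument does the counting.

Recovering p therefore requires driving e toward zero. Hold the supernatant at 37°C for 2 hours with 1% sodium deoxycholate, collect the virus on a 50 kDa ultrafilter, and set the dose from a fresh infectivity titration. Support for this comes from a single strain, so confirm that a known positive serum lowers R with treated virus, using mock-treated virus and negative serum for comparison.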